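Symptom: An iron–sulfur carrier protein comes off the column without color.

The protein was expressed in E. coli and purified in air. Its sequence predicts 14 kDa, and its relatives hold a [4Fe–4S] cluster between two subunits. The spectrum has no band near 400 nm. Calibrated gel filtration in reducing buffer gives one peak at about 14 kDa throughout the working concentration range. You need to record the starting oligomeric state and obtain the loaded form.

Likely cause: The cluster was never inserted or was lost in air. Record the protein as a cluster-free monomer and reconstitute it normally.

The starting size is doubtful when a protein of this kind purifies as a colorless dimer, because a stray metal such as zinc may be joining the cysteines meant for the cluster. That calls for strong chelation and a ligand mutant before any assignment. Your protein already runs as a single subunit, so there is no bridge to remove.

Remedy:

1. Record the elution volume, buffer and loading concentration. Save an aliquot as the unloaded reference.

2. Transfer the remainder into degassed buffer in an anaerobic chamber, and reduce it with 5 mM DTT.

3. Slowly add ferric chloride and then sodium sulfide, each at up to a twelvefold molar excess. Incubate overnight.

4. Spin out any precipitate, and desalt to remove free iron and sulfide.

5. Run the product and the reference anaerobically on the same column at matched concentrations, monitoring 280 nm and about 400 nm. A bridging cluster should produce a colored dimer peak. Conversion is often incomplete, so a substantial colorless monomer peak is no reason to discard the batch.

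6. Assay protein, iron and acid-labile sulfide in the desalted product. Iron and sulfide should be roughly equimolar. If only the dimer carries cluster, divide the bulk iron per two subunits by 4f, where f is the fraction of protein in dimers, to obtain [4Fe–4S] clusters per dimer. Subtract any clusters bound at other sites to estimate bridging occupancy.

Finish the measurements promptly, since a bridging cluster can decay within hours even without oxygen. Report the monomer as the apo state under your buffer conditions, bearing in mind that it may associate with partners in cells.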